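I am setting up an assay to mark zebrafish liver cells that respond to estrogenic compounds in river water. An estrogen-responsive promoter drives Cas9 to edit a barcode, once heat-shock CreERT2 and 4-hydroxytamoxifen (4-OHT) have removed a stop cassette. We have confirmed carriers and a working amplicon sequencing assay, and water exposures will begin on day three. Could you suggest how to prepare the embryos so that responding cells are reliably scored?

The customary preparation is one heat shock, or three far apart, on the reasoning that excision is permanent. However, each shock seems to unlock only a minority of cells, so either choice can leave editing near one fifth. Rapid cycling can raise it about fourfold without measurably increasing losses.

Begin eight hours after fertilization with 35 minutes at 37°C, then bathe the embryos in 10 µM 4-OHT overnight at 28.5°C. When they are a day old, give each its own PCR tube and 100 µl of the bath. Set a thermocycler, with its lid heat off, for 16 rounds of 25 minutes at 37°C plus 45 minutes at 28.5°C. Replenish the drug once four rounds have finished. At two days, allow another four hours in dishes of 4-OHT, then wash thoroughly.

Those estimates come from scant brain data, so check liver editing and day-six survival against singly shocked clutchmates. Since 4-OHT also acts on estrogen receptors, include clean-water and estradiol controls after washout. Expect longer deletions, recover the short products and record how many fail to map.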